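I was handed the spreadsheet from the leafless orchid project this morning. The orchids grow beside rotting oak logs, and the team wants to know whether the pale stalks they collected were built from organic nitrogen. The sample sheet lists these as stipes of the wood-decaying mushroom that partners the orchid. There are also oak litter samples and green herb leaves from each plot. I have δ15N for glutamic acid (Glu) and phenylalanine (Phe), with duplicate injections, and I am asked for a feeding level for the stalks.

Before subtracting one amino acid from the other, I need to know whether Phe still records the source. It fails to do so in a plant living on a fungus. There, Phe can climb some 10–20‰ above the fungal value while Glu hardly moves, and the difference makes the plant look autotrophic. For orchid stalks I would have to compare each amino acid separately with the green neighbours and the fungus.

These stalks, however, are mushroom stipes. The troublesome rise happens inside the recipient plant, and this nitrogen was sampled in the fungus. A decomposer behaves much like an ordinary consumer, raising Glu and leaving Phe close to that of its food. I can use the normal calculation.

First I will check that the duplicate injections agree and that the standards ran properly, then average the duplicates so that each specimen counts once.

Next I will calculate TP = (Glu − Phe + 8.4)/7.6 + 1 for every stipe. The 8.4 allows for the starting gap between the two amino acids in land plants, and the 7.6 is the shift per trophic step.

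I will put the herbs and litter through the same equation. They should land somewhere near 1. If they are well away from it, the baseline constant may suit this site poorly, and I will say so alongside the fungal values.

Then I will summarise by plot, carrying through the analytical error from both amino acids. Values of roughly 2–3 would fit a fungus drawing on organic matter. If I get something different, I will look again at the chromatograms and the substrate before interpreting it.

My report will give the trophic position of the fungus and its uncertainty, which is what the team asked for.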